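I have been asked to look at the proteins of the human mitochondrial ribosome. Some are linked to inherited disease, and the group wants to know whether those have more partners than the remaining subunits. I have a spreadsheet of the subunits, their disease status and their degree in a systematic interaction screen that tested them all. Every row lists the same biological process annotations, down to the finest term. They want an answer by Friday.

My first thought is to draw random sets from the other subunits. Is there any reason that would mislead me?

It would if the disease genes did different jobs from the genes I was drawing. That is common in genome-wide comparisons, where a disease list favors certain processes and inherits their network positions. In that case I would build controls by swapping genes until their counts for each functional term resembled those of the disease list.

Here, though, every candidate has identical process annotations. Any set of a given size has exactly the same term counts as any other. The mismatch is zero before the first swap, so an ordinary random comparison within this spreadsheet is right. I will go ahead with it.

1. I will confirm that each subunit appears once and that degree was calculated consistently, with duplicate edges and self-interactions removed.
2. I will record the lower quartile, median and upper quartile of degree for the disease subunits and for the rest. The difference in medians will be my main statistic, chosen before I look.
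3. I will shuffle the disease labels among the subunits 10,000 times, keeping the group sizes fixed and recalculating that difference each time.
4. I will count the shuffles whose absolute difference is at least as large as the observed one. If that count is b, my two-sided p-value is (b + 1)/10,001.
5. I will plot every subunit's degree by group and report the size of the difference alongside p, since a small set with many ties may give an inconclusive test.

If the disease subunits stand out, I can say that they differ in connectivity from other subunits with the same annotated functions. That would be an association within this complex. It would not show that having more partners causes disease, or say anything about disease genes in general.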